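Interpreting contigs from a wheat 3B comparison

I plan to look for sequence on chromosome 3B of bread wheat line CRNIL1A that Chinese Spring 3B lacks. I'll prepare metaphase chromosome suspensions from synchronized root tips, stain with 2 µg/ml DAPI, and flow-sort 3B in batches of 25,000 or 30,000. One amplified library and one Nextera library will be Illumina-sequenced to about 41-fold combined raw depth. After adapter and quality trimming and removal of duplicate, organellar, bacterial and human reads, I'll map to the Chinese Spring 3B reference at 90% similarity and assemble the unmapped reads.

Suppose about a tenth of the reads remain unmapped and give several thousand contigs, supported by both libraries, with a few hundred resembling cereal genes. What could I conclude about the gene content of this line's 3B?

The key question is where the unmapped reads came from. Chromosome 3B sorts well because it is the largest, but sorted fractions still commonly contain roughly 5–15% other chromosomes and fragments. Your filters do not remove these. Many of their repeats and close homoeologues will map to 3B, while their other genes will land in precisely the pool you assemble.

Could there be enough to matter? Contamination of that order is comparable to your whole unmapped fraction. Spread evenly over the genome, it would give well under onefold coverage and assemble poorly. However, sorting favours chromosomes of similar DNA content, and amplification is uneven, so some regions could reach severalfold coverage. Even a small share of the tens of thousands of genes elsewhere in wheat could supply a few hundred hits. Agreement between libraries does not exclude this, because both come from the same sorting procedure. Gaps in the Chinese Spring 3B assembly would also make shared genes look new.

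Compare the contigs with the whole Chinese Spring genome, including unplaced scaffolds, and check their depth against single-copy 3B genes in the unamplified library. True 3B sequence should have similar depth, and contaminants much less. Estimate sort purity by FISH, then confirm the best candidates by PCR in both lines and by linkage to 3B markers.

For now, you would have candidate sequences missing from the 3B reference, but could not conclude that CRNIL1A 3B carries extra genes.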